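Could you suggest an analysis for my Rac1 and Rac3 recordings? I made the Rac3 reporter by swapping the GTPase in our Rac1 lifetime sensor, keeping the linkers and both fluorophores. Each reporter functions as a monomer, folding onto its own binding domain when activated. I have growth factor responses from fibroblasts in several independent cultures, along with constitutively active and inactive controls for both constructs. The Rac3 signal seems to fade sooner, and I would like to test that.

Go ahead with an ordinary kinetic comparison. A transferred design needs an assembly check when the response depends on partner subunits. CaMKII, for example, stays active through phosphorylation between neighbours, and tags tolerated by α appear to disrupt β holoenzymes in lysate, which could alter both amplitude and decay. Your reporters work as monomers, so they have no such assembly to lose and you can skip oligomer sizing.

1. Subtract each cell's baseline lifetime from its trace.
2. Fit the falling phase to A exp(−t/τ) + C, where t is time since the peak, τ is the decay time and C is any remaining plateau. Inspect the residuals.
3. Plot τ against brightness, since heavy expression can overload the cell's regulators, and compare similar expression ranges.
4. Estimate the difference in τ and its confidence interval, treating independent cultures as replicates.
5. If you also compare amplitudes, scale each to the range between that construct's inactive and active controls.

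A consistently shorter τ supports a briefer Rac3 response under your conditions.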